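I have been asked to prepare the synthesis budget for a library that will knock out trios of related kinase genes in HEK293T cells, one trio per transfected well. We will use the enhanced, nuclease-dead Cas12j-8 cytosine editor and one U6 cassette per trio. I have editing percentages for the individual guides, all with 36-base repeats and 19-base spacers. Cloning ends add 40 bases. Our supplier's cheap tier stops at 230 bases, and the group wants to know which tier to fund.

The price depends on whether I need anything between guides. I might assume so, since Cas12j without working RuvC cannot process arrays in vitro. But in HEK293T cells this editor can handle three directly joined repeat-spacer units about as well as individual guides, and a trailing ribozyme appears dispensable. That gives me 3 × (36 + 19) + 7 + 40 = 212 bases, whereas two tRNAs would make it about 350. I will budget for the cheap tier. Because evidence across spacer sets is thin, I will first test a few arrays against dose-matched plasmid mixtures, adding processing elements only if they underperform.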